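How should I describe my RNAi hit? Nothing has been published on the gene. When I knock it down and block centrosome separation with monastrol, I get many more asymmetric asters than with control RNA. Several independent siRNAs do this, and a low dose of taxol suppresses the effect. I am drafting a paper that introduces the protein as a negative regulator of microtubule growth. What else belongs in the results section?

Best answer: You need an experiment that tells you whether the regulation is negative or positive. Although this phenotype has been associated with faster plus ends, it can also appear when cells lose a protein that polymerises and stabilises microtubules. Its cause is poorly understood. Taxol rescue cannot separate the possibilities, and extra siRNAs only strengthen the case that you hit the intended gene.

Present the aster counts, taken after three hours in 70 µM monastrol with and without 2 nM taxol, as implicating the protein in spindle microtubule dynamics.

Your most useful additions are one cellular and one biochemical test. For the first, leave control and knockdown cultures on ice for an hour, add warm medium and fix at intervals. Measure prometaphase spindle volumes from z-stacks. Delayed rebuilding suggests that the protein supports assembly. Fix a sample before warming too, as cold-resistant remnants can make recovery look faster.

For the second, combine 1 µM purified protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, picking a tubulin level at which neither buffer nor BSA controls assemble. A rise in absorbance at 340 nm suggests promotion, but look for filaments under a microscope because bundles and aggregates scatter too. To reveal inhibition, repeat with enough tubulin for the controls to polymerise.

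Then examine stability. Assemble 12 µM tubulin without taxol for an hour, titrating your protein up to about 5 µM. Chill for 30 minutes, spin cold, and compare pellet/(pellet + supernatant) against buffer alone.

Name the role on which cells and biochemistry agree, even if it contradicts your draft. Any statement about plus-end speed also needs mitotic EB3 tracking, since bulk measurements blend nucleation, elongation and stability.

This warning has a narrow basis in HeLa cells, and findings elsewhere are mixed. Nobody knows how often the usual reading fails, so let these tests decide for your gene.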